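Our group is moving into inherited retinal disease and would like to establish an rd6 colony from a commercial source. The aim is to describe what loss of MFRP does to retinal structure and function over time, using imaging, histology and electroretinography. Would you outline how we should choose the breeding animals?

People usually confirm rd6, exclude rd1 and rd8, and look for white fundus spots, but mice with Pde6b rd10 can pass all those checks. Commercial rd6 colonies can contain this exon 13 allele, which lies outside the rd1 assay. Two copies eliminate the outer nuclear layer by six weeks, overstating the effect of MFRP loss. Although OCT at four and six weeks finds such offspring, it misses carriers. Add Sanger sequencing of exon 13 for every founder, score c.1678C>T on the coding strand, and establish the colony with C/C mice alone.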